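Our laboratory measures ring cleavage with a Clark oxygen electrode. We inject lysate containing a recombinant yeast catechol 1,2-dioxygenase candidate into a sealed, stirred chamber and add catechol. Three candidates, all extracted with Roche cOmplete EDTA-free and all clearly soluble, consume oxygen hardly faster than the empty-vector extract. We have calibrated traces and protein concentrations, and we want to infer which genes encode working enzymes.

Each catechol molecule cleaved consumes one oxygen molecule. The trace therefore follows this approximate relationship:

Observed rate = background + (enzyme concentration × intrinsic activity × fraction surviving storage × fraction active in the buffer).

A gel establishes only that enzyme is present. A flat trace cannot establish low intrinsic activity unless both fractions are near one. Yet this cocktail can push the buffer fraction below a tenth. The storage fraction can drop to about half after a day of refrigeration, or to zero after freezing. Changing the detector removes neither loss, so the procedure must control both.

First, bring those fractions as close to one as possible. Treat the existing results as inconclusive, and lyse half of a fresh pellet cold near pH 7.5 without cocktail or EDTA. Lyse the other half with cocktail, and measure both promptly. Desalting old material would assume a reversibility that has not been shown.

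Second, isolate the enzymatic term. Use about 0.5 mM catechol in air-saturated 50 mM Tris-HCl, pH 7.5, at 25°C, with empty-vector and known-active controls. After subtracting empty-vector uptake, calculate:

U/mL = net oxygen consumption in mM per minute × chamber volume / sample volume.

Confirm muconate formation at 260 nm, because oxygen uptake does not identify the product.

Third, vary the buffer fraction alone by adding cocktail to untreated lysate at the original dose and duration. A gain on omission and a loss on addition demonstrate interference, so score the gene functional and revisit previous negatives. Another species' enzyme cannot substitute here, because its fraction may differ. Indeed, these estimates derive from only one yeast enzyme.

Finally, if proteolysis reduces the enzyme concentration, test inhibitors singly, or purify promptly by metal affinity, desalt and refrigerate. If intact, fresh, inhibitor-free enzyme remains silent, investigate iron loading, the tag and substrate preference.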